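Can two accurate measurements give a false impression? Consider the dye PKH26, used to mark resident lung macrophages in mice. During allergen challenge, dendritic cells can briefly acquire it, possibly by eating labeled cells. Checks at the beginning and end both look clean, so the dye seems more selective than it is. Agreement between two ends says little about the middle, which brings me to your plan.

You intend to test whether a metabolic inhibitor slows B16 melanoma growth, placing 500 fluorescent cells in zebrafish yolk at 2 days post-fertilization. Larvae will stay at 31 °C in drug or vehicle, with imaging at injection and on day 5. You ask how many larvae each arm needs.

Your two sessions resemble those two dye checks, and tumor expansion could be the episode that passes between them. Untreated B16 can rise to roughly 170% by day 3 and then fall abruptly. Dexamethasone prevents that fall, which hints at immunity. By day 5, shrunken controls might resemble inhibited grafts, and you could discard a useful compound however many larvae you used.

Settle the curve before the sample size. Findings vary among labs, and cells that flourish at other sites may grow, idle or disappear in yolk. Run a pilot in both yolk and perivitelline space, with perhaps a dozen larvae per group, recording area times mean intensity every day. If controls peak, commit to that day for the main analysis; if not, keep the final day. Then calculate your numbers from the variation in burden, relative to baseline, at the chosen site and time.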